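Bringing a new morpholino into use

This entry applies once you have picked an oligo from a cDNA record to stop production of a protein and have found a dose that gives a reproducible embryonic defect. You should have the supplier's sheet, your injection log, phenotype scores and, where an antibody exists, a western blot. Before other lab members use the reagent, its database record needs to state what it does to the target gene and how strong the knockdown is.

Leave the mechanism field blank until you have examined the RNA. An intended translation blocker can disrupt splicing, and neither a blot nor an intronless reporter excludes this.

1. Align the target to the genome, counting consecutive matches on each side of any exon junction. About 12 bases beside a splice site can be enough to cause intron retention. Support for this is narrow and supplies no safe cutoff. Also flag targets wholly inside internal exons, including those at the start codon or in the 5′ UTR, because the exon may be skipped.

2. Collect morphants at the phenotyping dose, together with control-injected siblings. Normal splicing at a lower dose does not clear the working dose.

3. Run RT-PCR across the relevant introns. For an internal exon, include primers in both neighbouring exons, since a primer within a skipped exon cannot detect its loss. This step matters most. Look for both the normal length plus an intron and the normal length minus the exon, often alongside the normal band. Add an intronic primer when a long intron would amplify poorly.

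4. Require any upper band to persist after DNase, vanish when reverse transcriptase is omitted, and be stronger than in siblings. Genomic DNA and ordinary pre-mRNA yield products of the same size.

5. Sequence abnormal bands and inspect them for premature stop codons, because size alone does not establish identity.

6. Normalise correctly spliced product to a reference transcript and compare it with controls. Nonsense-mediated decay can leave little abnormal RNA despite a substantial knockdown.

7. Reproduce the defect with a non-overlapping oligo and test splicing of close paralogues, because effects on other genes could explain the phenotype.

Record the dose, stage, primers and outcome, including negative findings. Some morpholinos leave splicing detectably unchanged at every dose you test.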